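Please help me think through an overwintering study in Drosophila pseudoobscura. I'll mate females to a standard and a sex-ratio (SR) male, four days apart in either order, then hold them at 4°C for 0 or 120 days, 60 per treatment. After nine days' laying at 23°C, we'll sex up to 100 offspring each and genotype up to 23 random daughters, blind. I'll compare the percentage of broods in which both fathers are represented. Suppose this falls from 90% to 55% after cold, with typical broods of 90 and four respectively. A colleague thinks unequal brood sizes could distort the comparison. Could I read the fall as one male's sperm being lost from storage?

I need to ask whether two fathers are equally detectable in both groups. A son reveals the standard father, but the SR father shows up only through a genotyped daughter. Controls give me 23 daughters plus dozens of sexed offspring, while cold broods give me about four offspring altogether. That error only hides fathers, and it falls mainly on the cold group, so it won't cancel.

Is it large enough? If both males' sperm persist and paternity is split 80:20, four offspring include both fathers with probability 1 − 0.8⁴ − 0.2⁴, or about 59%. At 85:15 that becomes 48%, whereas control sampling would detect both roughly 95% of the time or more. Ordinary paternity skew could therefore produce the entire fall.

So I couldn't read this as loss of one male's sperm, and your colleague is right. Small broods could reflect general sperm depletion, fewer eggs or poor survival. I would repeatedly subsample control broods to the actual cold brood sizes, within each mating order, and apply the same scoring. Only a fall clearly below that expectation would suggest that one father's contribution had shrunk, and showing loss from storage would require genotyping the stored sperm.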